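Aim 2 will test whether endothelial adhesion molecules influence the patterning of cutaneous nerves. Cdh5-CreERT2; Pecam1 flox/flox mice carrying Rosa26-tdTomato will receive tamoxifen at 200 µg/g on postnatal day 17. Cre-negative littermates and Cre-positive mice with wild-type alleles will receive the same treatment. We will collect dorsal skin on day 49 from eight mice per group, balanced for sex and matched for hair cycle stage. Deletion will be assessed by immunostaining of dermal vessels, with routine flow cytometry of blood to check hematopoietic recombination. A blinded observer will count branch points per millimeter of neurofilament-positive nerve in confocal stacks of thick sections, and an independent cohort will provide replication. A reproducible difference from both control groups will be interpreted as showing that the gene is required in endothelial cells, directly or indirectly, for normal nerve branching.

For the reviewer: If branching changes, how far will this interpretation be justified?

A tamoxifen dose of 200 µg/g is substantial for a 17-day-old mouse. Recombination levels off once most endothelial cells have responded, whereas effects on growth, puberty and hair cycling can keep increasing with dose, and any of these might alter cutaneous nerves. However, all three groups receive the same treatment, so the drug alone would not explain a difference between them. Activated CreERT2 can also disturb endothelium without any floxed target, but the Cre-positive mice with wild-type alleles share that burden, and the applicants require a difference from both controls.

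A single injection might instead leave deletion incomplete, and tdTomato could overstate it because the reporter recombines readily. The applicants will assess deletion by staining dermal vessels, and 32 days should be ample for existing PECAM1 protein to turn over. Partial deletion would in any case be expected to shrink an effect. It would weaken a negative result much more than the positive one under discussion.

The most serious alternative is that the gene acts in another cell type, since platelets and leukocytes also express PECAM1. Cdh5-driven recombination reaches blood lineages mainly when induced in the embryo, while they are emerging from endothelium. Induction on day 17 should largely spare them, and the blood cytometry will test that expectation. Skin innervation also remodels with the hair cycle, but the samples are matched for stage. Sex balance, blinded counting and an independent cohort make bias or chance an unlikely explanation.

Loss of PECAM1 could still affect nerves through vascular leak, altered perfusion or leukocyte traffic, with no adhesive contact between vessel and axon. Because the driver acts throughout the body, the responsible vessels need not even be in the skin. All of these routes nevertheless begin with loss of the gene in endothelium and fall within the words "directly or indirectly." Likewise, the conclusion does not specify whether branches fail to form or fail to be maintained, which one collection day could not distinguish.

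I am confident that a reproducible difference from both controls, with the planned checks showing vascular deletion and negligible recombination in blood, would justify the interpretation as written. The aim should proceed as proposed.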